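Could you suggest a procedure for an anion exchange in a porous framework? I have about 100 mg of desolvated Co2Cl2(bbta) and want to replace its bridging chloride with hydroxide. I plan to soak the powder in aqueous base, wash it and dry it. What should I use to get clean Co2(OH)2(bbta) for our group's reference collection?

Most people would reach for aqueous KOH, but it can leave significant Co(OH)2 alongside this framework. The diffraction evidence is limited and labs get differing results, so check your own powder. Give it three 24-hour soaks at room temperature, each in 100 mL of fresh 1 M aqueous ammonia, which largely avoids the impurity. Wash with water for three days, changing it daily until it is no longer basic, then rinse with methanol and dry under vacuum at 160 °C for 12 hours. Expect a powder pattern without Co(OH)2 reflections, and bottle the batch under nitrogen once you see that.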